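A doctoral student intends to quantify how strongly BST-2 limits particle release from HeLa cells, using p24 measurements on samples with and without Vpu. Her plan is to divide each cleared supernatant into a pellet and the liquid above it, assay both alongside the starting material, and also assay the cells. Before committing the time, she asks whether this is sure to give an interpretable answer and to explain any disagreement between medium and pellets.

Provided the amounts add up, her plan will settle whether pelleting changes the ratio in her samples. It is not sure to reveal a gap. A difference of about 5–8-fold in medium can be about 20-fold in pellets, but results differ between labs, which is why she needs her own check.

The reasoning begins with the ELISA, which responds to both free and particle-associated p24. Let I be the amount entering the spin, P the amount in the pellet and R the remainder. With full recovery, I = P + R. The pelletable fraction is f = P/I, so P = fI. Dividing the permissive condition by the restricted one gives:

pellet ratio = medium ratio × f(permissive) / f(restricted).

A truly smaller pelletable share under restriction would raise the pellet ratio, but so would losing some of the small restricted pellet. Unequal transfection would shift both ratios without showing up in this equation. Any of these might contribute to a discrepancy between separate experiments, and the steps are arranged to examine each.

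1. Clear both supernatants at 800 g for 8 minutes and reserve input aliquots.
2. Centrifuge equal volumes at 23,000 g for three hours, keeping pellets and remainders.
3. Assay all three samples with one ELISA in matched buffer, and convert the readings to amounts for the volume spun.
4. Compare P + R with I. If they disagree, correct recovery or assay interference before going further.
5. Calculate f for each condition.
6. Measure cell-associated p24 and compare total production between the cultures.

Similar fractions mean that the two ratios agree. A lower restricted fraction means that medium understates the pellet ratio, and a higher one means that medium overstates it. She should go ahead, and report both ratios with recovery if they differ.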